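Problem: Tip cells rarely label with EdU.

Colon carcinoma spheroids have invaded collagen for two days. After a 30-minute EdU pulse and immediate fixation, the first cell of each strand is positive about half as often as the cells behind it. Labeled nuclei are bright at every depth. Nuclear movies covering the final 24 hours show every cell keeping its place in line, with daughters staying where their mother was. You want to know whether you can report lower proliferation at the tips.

The usual approach reads the EdU fraction at each position as a guide to division there, and its flaw is that cells can move between copying DNA and dividing. In some 3D strands, followers advance past their neighbors during G2, so poorly labeled tips can host the most divisions. Evidence for this varies between labs, so check each culture's tracks for overtaking.

Your movies already answer that question. Cells kept their order for much longer than a typical G2, so they divide where they replicated. The ordinary analysis applies.

1. Number the cells in each strand, starting at the tip.
2. Divide EdU-positive nuclei by total nuclei at each rank.
3. Compare tips with followers within each spheroid, and summarize the difference across independent cultures with a confidence interval.

Bright labeling throughout the gel makes poor reagent penetration unlikely. If the difference holds across cultures, report a lower S-phase fraction at the tips. Interpret it as lower proliferation, with the standard assumption that S phase lasts about equally long at each position.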